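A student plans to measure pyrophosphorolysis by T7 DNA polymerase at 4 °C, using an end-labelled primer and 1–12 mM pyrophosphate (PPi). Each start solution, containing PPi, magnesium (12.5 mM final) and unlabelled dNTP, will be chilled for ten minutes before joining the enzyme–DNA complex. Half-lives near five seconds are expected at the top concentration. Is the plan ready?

Two ingredients of limited joint solubility will wait together before use. Such mixtures can stay clear briefly, but waiting lets the excess come out of solution.

Here, magnesium holds only about 5 mM PPi in solution. The upper points would receive less than intended, and a false plateau could pass for enzyme saturation.

Precipitation takes about 30 seconds, however, and this reaction can outrun it. Move the PPi into the magnesium-free enzyme–DNA mixture, confirm that it does not bind without metal, and start with Mg²⁺ plus 20 µM unlabelled dNTP. Time the clouding in this buffer, and sample the upper concentrations within 20 seconds. Fit the rates to one hyperbola without scaling for calculated metal occupancy. They stay on that curve even at 12 mM, probably because nucleotide release, rather than chemistry, limits them.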